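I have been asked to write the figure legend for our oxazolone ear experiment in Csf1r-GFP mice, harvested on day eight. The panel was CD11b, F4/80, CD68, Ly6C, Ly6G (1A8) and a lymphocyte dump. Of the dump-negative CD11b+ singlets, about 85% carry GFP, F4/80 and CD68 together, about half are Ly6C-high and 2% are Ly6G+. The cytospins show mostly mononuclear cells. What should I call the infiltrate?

When would this combination mislead me? Inflamed skin can fill late with Ly6G+ cells that look mononuclear and carry the Csf1r reporter, F4/80 and CD68, although they probably do not come from monocytes. That matters when Ly6G+ cells are plentiful or nobody has counted them. Here they were counted with the specific clone and make up only 2% of the gate, so nearly all my marker-positive cells must be Ly6G−. The usual reading holds. I will write "The day-eight CD11b+ infiltrate consisted predominantly of monocytes/macrophages" and give the gating beneath it.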